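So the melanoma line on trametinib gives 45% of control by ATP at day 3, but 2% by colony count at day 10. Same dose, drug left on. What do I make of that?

Most likely both numbers are right, and trametinib is arresting or greatly slowing the cells. ATP at day 3 roughly reflects how much living material is there, whereas a colony needs about six doublings to reach 50 cells. If controls double every 60 hours, complete arrest gives about 45% at day 3. If they double daily, 45% means a doubling time of about 39 hours, though an early division followed by arrest could give much the same reading. So 2% of colonies doesn't mean that 98% died.

There are three possibilities to separate, likeliest first.

1. The cells are alive but arrested or slow. Look at the stained wells under a microscope, which is the quickest check. Many single cells and small clusters below your cutoff would support this.
2. They die after day 3. Apoptosis after MEK inhibition can take several days. You would expect nearly empty wells, and can confirm it with annexin V or a dead-cell dye at days 3, 5 and 7, including the floating cells.
3. Sparse cells are more sensitive. Denser cultures supply their own survival signals, so compare two or three seeding densities in the ATP assay.

Next time, add a day 0 ATP plate so that you can calculate growth rate (GR) values, where zero means stasis and negative values mean net loss. Count nuclei alongside, because MEK inhibition can lower ATP per cell. In the colony assay, refresh drug every three days, and wash it out of duplicate wells at day 10 for another 10 to 14 days of growth. Regrowth shows reversible arrest, while no regrowth points to death or durable arrest.

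For now, I'd report strong suppression of colony formation under continuous exposure. The remaining 2% may be drug-tolerant cells, so expand and retest a few colonies if resistance interests you.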